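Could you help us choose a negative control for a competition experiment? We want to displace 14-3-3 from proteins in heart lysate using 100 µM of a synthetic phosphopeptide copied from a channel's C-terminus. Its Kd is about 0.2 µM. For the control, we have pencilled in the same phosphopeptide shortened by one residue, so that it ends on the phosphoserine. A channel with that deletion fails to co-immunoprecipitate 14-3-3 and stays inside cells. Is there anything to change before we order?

Estimate the control's affinity from its parent before you buy it. Allow roughly a 3- to 25-fold loss, which puts its Kd around 0.6 to 5 µM. That is tighter than some functional native motifs, and at 100 µM it would probably compete well. Both peptides could then displace 14-3-3, and you might dismiss a specific effect as nonspecific.

Your cellular results can exaggerate the binding defect because this deletion can also leave the channel poorly phosphorylated. Chemical synthesis removes that handicap.

Order a serine-to-alanine peptide as the control, since lysate kinases cannot restore its site. The scaling comes from only a couple of related tails, so check it with a small labelled batch of the shortened phosphopeptide. Hold it at 10 nM, vary 14-3-3 eta from 1 nM to 100 µM, and fit signal = baseline + amplitude × P/(Kd + P), where P is the eta concentration.

To explain the retained channel, separately compare how quickly the two unphosphorylated tails accept phosphate, sampling early in the kinase reaction.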